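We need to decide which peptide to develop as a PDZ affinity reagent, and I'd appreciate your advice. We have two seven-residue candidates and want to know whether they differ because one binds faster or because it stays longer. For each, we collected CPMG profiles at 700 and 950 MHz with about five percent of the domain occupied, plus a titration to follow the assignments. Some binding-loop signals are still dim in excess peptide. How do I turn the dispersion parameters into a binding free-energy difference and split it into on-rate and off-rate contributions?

Secure the two Kd values before splitting anything, because both the free energy and kon depend on them. Your dim signals suggest that the complexes may interconvert among conformations and so have high R2 values. Conventional fitting equates free and bound R2, and makes up for the mismatch with a smaller bound fraction. Kd can end up roughly tenfold high while |Δω| looks right. Such errors have little documentation across domains, and you cannot assume that they cancel between peptides.

Work through these steps for each candidate.

1. Check that the loop signals are weaker than residual free-bound exchange predicts, and see whether warming revives them.

2. Measure Kd from titration lineshapes or fast-exchanging peaks, under the dispersion conditions.

3. Convert it to a fixed bound fraction, pB = [S − √(S² − 4PL)]/(2P). Here P is total sites, L is total peptide, and S = P + L + Kd.

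4. Apply the Bloch-McConnell equations to both fields, letting R2 vary by state, residue and field. Use one kex per peptide and one |Δω| in ppm per residue.

5. Obtain koff = (1 − pB)kex and kon = koff/Kd. Build error ranges by refitting with Kd and the concentrations varied within their uncertainties.

6. Fit conventionally too, and test its Kd, (1 − pB)(L/pB − P), against the titration. Judge the constrained model by an equal or slightly better χ², preserved shift agreement, and elevated bound R2 in the loop. Its Kd agrees by construction.

Now calculate ΔΔG = RT ln(Kd₂/Kd₁). The dissociation contribution is RT ln(koff₂/koff₁), and the association contribution is RT ln(kon₁/kon₂).

Tabulate these terms and the off-rates under both models, since the conventional kex is expected on theoretical grounds to absorb the R2 difference. Choose your peptide on conclusions that hold under both. If the dominant contribution changes with the model, treat the kinetic explanation as unresolved and rank affinity by the titrations.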